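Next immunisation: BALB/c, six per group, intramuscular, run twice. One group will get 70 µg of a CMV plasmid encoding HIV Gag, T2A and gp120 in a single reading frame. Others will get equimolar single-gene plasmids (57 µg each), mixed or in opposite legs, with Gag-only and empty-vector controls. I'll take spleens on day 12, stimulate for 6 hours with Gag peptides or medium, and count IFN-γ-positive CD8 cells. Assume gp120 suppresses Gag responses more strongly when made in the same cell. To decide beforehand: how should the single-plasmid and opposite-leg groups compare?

The single-plasmid group should have fewer Gag-specific IFN-γ-positive CD8 cells than the opposite-leg group, after subtracting the medium background. Opposite legs should be close to Gag-only, and empty vector near zero.

With one reading frame, essentially every cell making Gag also makes gp120, whereas opposite legs put the genes in different cells and largely different draining nodes. The mixture should be intermediate or near the single plasmid, depending on how often cells take up both.

Could the T2A link alter expression enough to upset this? Reversing the order would need much more Gag, or almost no gp120. Gene doses are equimolar, Gag is translated first, and T2A skipping is usually efficient, leaving just a short tail on Gag. Any shortfall usually affects the downstream protein, and somewhat less gp120 would narrow the gap without reversing it. The mixed group also tests co-delivery with no 2A involved. I'll keep the design and record the prediction as single plasmid below opposite legs in both runs.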